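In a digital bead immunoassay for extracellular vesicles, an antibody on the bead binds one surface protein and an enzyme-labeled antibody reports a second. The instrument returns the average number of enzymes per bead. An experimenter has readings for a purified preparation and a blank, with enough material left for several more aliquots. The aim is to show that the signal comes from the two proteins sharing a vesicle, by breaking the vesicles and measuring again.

A quick test with Tween-20 could wrongly suggest that the signal is not vesicular, because the reading may rise after treatment. The reason follows from what is counted.

At low bead occupancy, signal above blank is roughly proportional to the number of objects carrying both proteins. Let a vesicle with many copies of each break into n pieces, of which a fraction p carry both. One countable object becomes n × p objects, ignoring changes in detection efficiency.

If the vesicle's a copies of one protein and b copies of the other scatter independently, p is approximately (1 − exp(−a/n)) × (1 − exp(−b/n)). With few pieces, p stays near one, so breakage increases the count. With very many pieces, n × p approaches ab/n, which falls toward zero. A negative control must therefore break membranes so thoroughly that the markers seldom remain together.

Tween-20 at up to 15% appears to act in the first regime and can nearly triple the signal. Extended sonication can bring it near background. This leads to the following procedure.

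1. Prepare matched aliquots from one stock, adding no detergent.
2. Reserve one untreated, and sonicate another for 20 minutes while keeping it cool.
3. The first time, cover 0, 5, 10, 20 and 30 minutes, since sonicators differ and short treatment may leave large pieces.
4. Measure equal inputs and a blank. From average enzymes per bead, compute R = (treated − blank)/(untreated − blank), which roughly estimates n × p.
5. Select the shortest duration at which R levels off near zero.
6. If possible, verify both antigens in single-protein assays, because destroying epitopes also lowers R.

Fragmentation is an inferred explanation, and experience is limited to CD81 and CD63 on purified plasma vesicles. Measure R afresh for other markers, other sources, unpurified plasma or stronger detergents.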